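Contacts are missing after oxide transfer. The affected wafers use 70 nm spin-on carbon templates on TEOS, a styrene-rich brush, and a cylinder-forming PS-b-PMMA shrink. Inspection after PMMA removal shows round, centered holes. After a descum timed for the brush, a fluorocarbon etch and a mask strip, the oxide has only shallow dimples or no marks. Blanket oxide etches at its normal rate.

The likely cause is a buried PS plug. Despite the brush, TEOS can remain PMMA-wetting while the carbon walls become PS-wetting. PMMA spreads across the floor, and its attached PS blocks cut off the cylinder above. The resulting residue can be around ten times the brush thickness.

To confirm this, prepare bare and brushed coupons of both materials, coat them with lamellar PS-b-PMMA at 1.25 times its period, and anneal. Optically visible islands on brushed carbon, with holes on brushed TEOS, indicate the plug-forming combination. Use bare oxide as the PMMA-wetting reference, since hot anneals bring the free surface near neutrality. Then measure the residue by cross-sectional TEM on a sample taken before descum.

To correct it, set a directional oxygen etch to the measured thickness divided by the in-hole rate, plus overetch. Make sure sufficient mask will remain for the fluorocarbon step. After transfer and stripping, recheck opening and diameter. Remeasure the residue after any change in template geometry, fill level or grafting.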